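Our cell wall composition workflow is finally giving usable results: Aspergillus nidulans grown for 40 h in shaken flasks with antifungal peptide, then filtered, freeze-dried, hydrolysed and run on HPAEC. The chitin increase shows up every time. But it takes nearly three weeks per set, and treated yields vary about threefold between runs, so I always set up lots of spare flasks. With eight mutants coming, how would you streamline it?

I'd try growing the biomass first and adding the peptide afterwards. If you currently dose conidia, small differences in dose, germination and survival get amplified over 40 hours, which is the likeliest source of your threefold spread. Inoculate fresh, counted conidia at 10^6 per mL, grow for 14 to 16 hours, split equal wet weights into fresh medium, and treat for six to eight hours using single-use peptide aliquots. Compare this once with your existing protocol in the wild type, since older wall will dilute the chitin increase, and brief and continuous exposure can produce different responses. If the effect is too weak, treat young germlings or expose them for longer. If you need continuous exposure, try two or three twofold dose reductions, which may steady the yield while keeping the chitin increase.

Then scale down. HPAEC needs only a few milligrams of wall, so 20 to 25 mL cultures should suffice, but recheck the dose, as potency can shift with culture format. Bead-beat, wash and dry in screw-cap tubes, and keep your hydrolysis conditions unchanged. Freeze harvests as they come, then dry and hydrolyse them in large batches and use the autosampler overnight.

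Eight mutants plus wild type, with and without peptide, is 18 flasks per replicate. Run three replicates on separate days in one week, each containing every strain, and include a pooled wall reference in each hydrolysis batch. Report glucosamine per milligram of wall and as a fraction of total sugars.

Check each mutant's peptide sensitivity in a microplate first, so hypersensitive strains don't waste a run. Confirm yields in your final flasks, since doses well below the plate MIC can still prevent growth when added at inoculation. If HPAEC time is still limiting, use calcofluor white staining to decide which mutants go first.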